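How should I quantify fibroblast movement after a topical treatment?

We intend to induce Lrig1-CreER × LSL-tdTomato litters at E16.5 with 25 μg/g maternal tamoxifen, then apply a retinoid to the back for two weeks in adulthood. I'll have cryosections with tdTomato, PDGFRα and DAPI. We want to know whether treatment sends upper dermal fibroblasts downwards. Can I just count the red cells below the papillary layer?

The natural first move is to call every deep red cell a migrant, taking normal reticular dermis as zero. That would give you "migration" with an inert cream. When this trace is efficiently induced, adult back skin already has labelled dermal sheath, reticular fibroblasts and occasional Sca1+ cells in the fat, in both telogen and anagen.

Add identically induced mice that receive vehicle, plus about three never-induced mice as your negative control. Match genotype, age and hair cycle stage.

Score every compartment in each animal as tdTomato+ PDGFRα+ cells over total PDGFRα+ cells. Keep the sheath apart from reticular fibroblasts, since label accumulates there and follicles can reach deep into the skin. Tally any labelled adipocytes separately from the stroma around them.

The gap between induced vehicle mice and never-induced mice is what your tamoxifen caused. The gap between retinoid and vehicle is what your treatment caused. If deep labelling exceeds vehicle, report a treatment effect and pursue migration as one explanation. If it matches vehicle, conclude that you are seeing the normal trace.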